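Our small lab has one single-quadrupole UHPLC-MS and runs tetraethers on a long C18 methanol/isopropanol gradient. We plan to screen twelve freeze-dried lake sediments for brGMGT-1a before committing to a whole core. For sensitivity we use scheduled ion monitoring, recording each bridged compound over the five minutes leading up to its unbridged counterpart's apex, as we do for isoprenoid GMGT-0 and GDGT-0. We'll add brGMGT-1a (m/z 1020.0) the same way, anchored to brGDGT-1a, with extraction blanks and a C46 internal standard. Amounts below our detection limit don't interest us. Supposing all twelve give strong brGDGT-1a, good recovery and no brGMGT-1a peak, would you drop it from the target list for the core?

Dropping the compound requires that no peak means no detectable brGMGT-1a. Strong brGDGT-1a and good recovery argue against failed extraction or poor ionization, and amounts below the detection limit are irrelevant by design. Twelve samples could miss a brief interval, but that is an ordinary screening risk if they span the core's main sediment types.

The remaining assumption is that the instrument was recording m/z 1020.0 when the compound eluted. Neither the internal standard nor brGDGT-1a tests this. The window is borrowed from GMGT-0, so it presumes that bridging shifts retention in the same direction, and by less than five minutes, in a different carbon skeleton.

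That need not hold. Retention on C18 depends on molecular shape and contact with the stationary phase. A bridge may make the long, heavily methylated isoprenoid chains more compact and reduce retention, while holding the shorter, sparsely methylated branched chains in an extended arrangement that is retained as well or better. This is a plausible mechanism rather than an established elution order, but the window ends at the brGDGT-1a apex, so even a slightly later peak would be lost. On a long gradient, a peak more than five minutes early is also possible. Either would give twelve clean negatives with perfect quality controls, however abundant the compound was.

Testing this takes only a few injections. Any peak found needs care, however, because brGDGT-1b, with one cyclopentane ring, has the same formula and cannot be distinguished by its parent mass.

The compound should not be dropped on these results, since the risk of a systematic false negative remains open. First, run an extract known to contain brGMGT-1a with m/z 1020.0 monitored throughout the gradient, establishing its position relative to brGDGT-1b. Then reinject the twelve extracts if the original window failed to cover that peak. Absence at a verified retention time would justify dropping it.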